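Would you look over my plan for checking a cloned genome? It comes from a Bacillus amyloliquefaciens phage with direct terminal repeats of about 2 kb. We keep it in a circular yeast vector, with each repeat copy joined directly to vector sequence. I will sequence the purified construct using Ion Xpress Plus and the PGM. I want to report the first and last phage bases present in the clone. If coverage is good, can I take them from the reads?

Yes, you can. The reads mislead when the free ends of Bacillus phage DNA with long terminal repeats are inferred from Ion Torrent read-edge peaks, which can fall about 75 bp too far in. Your construct is circular, so the insert has no free ends. Reads pass from phage into vector and spell out each junction, wherever the fragments happen to break.

Map the reads to the expected construct, take the consensus across both junctions, and report the phage base next to the vector on each side.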